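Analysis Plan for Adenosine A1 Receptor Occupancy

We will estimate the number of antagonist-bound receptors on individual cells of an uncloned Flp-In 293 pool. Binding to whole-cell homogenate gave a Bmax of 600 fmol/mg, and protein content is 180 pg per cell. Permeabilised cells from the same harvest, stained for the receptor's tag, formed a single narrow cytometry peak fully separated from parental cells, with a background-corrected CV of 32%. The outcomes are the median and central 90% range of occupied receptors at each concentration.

Choice of distribution. Targeted integration and selection alone would leave the shape unknown, because some receptors give pools spanning undetectable to very high expression. Broad mixtures are needed when that possibility is untested or staining confirms it. This harvest has already been examined cell by cell and forms one narrow positive peak. We will therefore use a single lognormal with the measured width and no negative component.

Mean abundance. We will calculate the mean as M = 0.602 × Bmax × protein per cell. With our inputs, this is 0.602 × 600 × 180, or approximately 65,000 receptors. Homogenate binding and permeabilised staining both include intracellular receptor, so all counts will be reported as total cellular sites.

Simulated population. Taking c = 0.32, we will set σ² = ln(1 + c²) = 0.097 and μ = ln(M) − σ²/2 = 11.03. We will generate 20,000 counts as N = exp(μ + σZ), with Z drawn from a standard normal distribution under a recorded seed.

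Verification. Before calculating occupancy, we will confirm that the simulated mean lies within 1% of M and that the CV is close to 32%. The median should be about 62,000, with the central 90% between roughly 37,000 and 103,000. We will overlay the existing cytometry values, scaled to the same mean, to check the upper tail.

Occupancy. For each free antagonist concentration L, the occupied count in a cell will be B = N × L/(L + Kd), where Kd is the antagonist's dissociation constant. This calculation assumes equilibrium, one class of sites, and access of the antagonist to all counted receptors. Concentrations will run from 0.01 to 100 times Kd in half-log steps.

Reporting. We will tabulate the median and the 5th and 95th percentiles of B at each concentration. The cytometry histogram and its parental control will accompany the table as the basis for the chosen distribution.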